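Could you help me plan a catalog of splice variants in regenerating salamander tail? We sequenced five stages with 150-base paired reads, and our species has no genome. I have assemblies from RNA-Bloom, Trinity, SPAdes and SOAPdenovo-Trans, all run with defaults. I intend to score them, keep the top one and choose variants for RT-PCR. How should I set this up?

Your choice of score would largely decide which assembler wins. DETONATE's RSEM-EVAL follows completeness, and its size penalty often fails to exclude heavily duplicated or misassembled output. It tends to favor RNA-Bloom and Trinity. TransRate values correctness and low duplication, and often prefers SPAdes, but it can reward an assembly whose transcripts are in pieces. The orders can be almost opposite. Findings are mixed across labs and settings, so let your own rankings show whether that happens here.

1. Filter all four assemblies to the same minimum length, such as 200 bases. Calculate both scores from exactly the same reads.
2. Run BUSCO with one lineage set, keeping the single-copy, duplicated, fragmented and missing fractions separate. Total completeness conceals surplus copies.
3. Assess redundancy using duplicated BUSCOs and TransRate's fraction of uncovered bases. The isoforms you want also raise duplication, so compare candidates without imposing a fixed ceiling.
4. Assess full-length recovery using complete BUSCOs and known amphibian proteins covered almost entirely by a single contig. Adding up coverage from several contigs would disguise broken transcripts.
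5. Make the decision from those measurements. For a splice catalog, favor strong full-length recovery and accept more redundancy than you would for gene counting. If failed RT-PCR assays will be expensive, give TransRate more say.
6. If every sufficiently complete candidate is very redundant, filter or cluster gently, since clustering can merge real variants. Repeat the evaluation and confirm that duplication drops while complete genes survive. A poorer RSEM-EVAL value alone is no reason to undo this.
7. Examine contigs that match unrelated proteins before ordering primers. Even TransRate's favorite can contain many false joins.

Publish both scores and explain the redundancy you accepted. This selection rule is practical advice, and your RT-PCR will test whether the chosen variants exist.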